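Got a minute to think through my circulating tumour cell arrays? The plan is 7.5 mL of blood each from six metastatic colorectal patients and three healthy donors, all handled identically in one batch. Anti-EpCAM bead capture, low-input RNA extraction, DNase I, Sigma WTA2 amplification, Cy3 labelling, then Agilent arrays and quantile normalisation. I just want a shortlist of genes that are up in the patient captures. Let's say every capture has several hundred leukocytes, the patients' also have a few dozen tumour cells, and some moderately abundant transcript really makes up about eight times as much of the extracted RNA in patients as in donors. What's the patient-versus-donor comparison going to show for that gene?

I'll follow one copy of this transcript. It sits in a cell through the draw, the wait and bead capture, where stress could alter its abundance. But the eightfold difference is already there in the extracted RNA, so only the later steps can change my answer. It passes through DNase treatment, is reverse transcribed from quasi-random primers, and continues as short cDNA fragments with universal ends. Modest RNA breakage therefore does little harm.

Could it be missed because there is so little material? Several hundred leukocytes give very roughly half a nanogram of RNA, or around ten million mRNAs. At an illustrative 100 copies per million, my transcript has about a thousand copies even in a donor sample. Allowing for substantial losses, sampling noise remains far smaller than eightfold.

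Next its fragments go through PCR, where I wonder about nonlinearity. Their length and GC content may make them amplify better or worse than their neighbours, but they have the same sequence in patients and donors, so that bias largely cancels in the ratio. They also share primers with the whole library, so as reagents run low, everything slows together and proportions are broadly preserved. Erasing the difference would take a strong, abundance-dependent penalty, which is unlikely for a moderately abundant sequence.

Finally, the Cy3-labelled copies find their probe, probably well above background and below saturation. Quantile normalisation could trim the difference because tumour RNA changes the overall distribution somewhat. However, both groups share a large leukocyte component, and this gene can still move well up the ranking.

I'd expect the gene to come out clearly higher in patients, near eightfold or somewhat compressed, perhaps roughly four- to eightfold (a log2 difference of 2 to 3). It should make your shortlist of genes that are up in the patient captures.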